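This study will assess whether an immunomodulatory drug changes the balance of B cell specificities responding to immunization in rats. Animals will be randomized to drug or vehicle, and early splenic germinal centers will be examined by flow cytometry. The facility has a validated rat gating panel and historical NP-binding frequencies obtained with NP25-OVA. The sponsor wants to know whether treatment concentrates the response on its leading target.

Antigen qualification will precede dosing. NP25-OVA will be excluded because dense haptenation is expected to crowd out carrier-specific cells, leaving treatment almost no scope to increase NP dominance. Untreated rats will receive a lighter series, starting around 3 and 9 NP per OVA. Those values rest on limited mouse evidence, so density and sampling day will be adjusted until one conjugate favors OVA, another favors NP, and both support a readily measured minority.

Each conjugate will then be given to both treatment arms. Germinal center cells will be stained for NP and OVA separately. The primary endpoint will be each rat's log(dominant frequency/subdominant frequency), with the numerator fixed in advance from the pilot. Drug-minus-vehicle differences and confidence intervals will be estimated for each conjugate.

We will conclude that treatment concentrates the response only if both differences are convincingly positive. Opposite signs will suggest preference for a particular antigen. Both frequencies, their sum and germinal center size will also be reported. No inference will be made about sequence diversity.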